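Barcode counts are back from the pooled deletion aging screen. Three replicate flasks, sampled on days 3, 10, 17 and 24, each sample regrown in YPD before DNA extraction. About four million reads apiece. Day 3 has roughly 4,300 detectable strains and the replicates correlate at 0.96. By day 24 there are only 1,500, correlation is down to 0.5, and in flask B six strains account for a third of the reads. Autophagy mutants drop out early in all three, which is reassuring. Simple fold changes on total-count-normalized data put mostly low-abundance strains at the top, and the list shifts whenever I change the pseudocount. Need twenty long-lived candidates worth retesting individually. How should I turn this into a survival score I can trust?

I'd score each strain by its slope of log abundance over time, fitted to raw counts with a negative binomial model. That needs no pseudocount and discounts noisy, rare strains.

- Filter on day 3 only, requiring about 100 reads in every flask. Keep later zeros, since they carry information about death.
- Fit days 3, 10 and 17. Day 24 probably reflects a survivor bottleneck plus adaptive regrowth, especially in B, so use it only as supporting evidence. Check whether those six strains were already taking over at day 17, and drop that sample if so.
- Normalize with TMM, or TMMwsp if zeros are common, so a few winners can't depress everything else.
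- In edgeR, use the design ~ flask + time, with time in weeks, and glmQLFit with robust=TRUE. The time coefficient is your score, in log2 relative survival per week.
- Take positive slopes at 5% FDR, then rank them by their lowest single-flask slope, so one jackpot can't carry a strain.

Refit leaving out each flask in turn, and with starting cutoffs of 50 and 200 reads. Choose twenty that stay near the top, and plot each one. Favor steady enrichment over a sudden late jump, and limit yourself to three or four per complex or pathway. If trajectories are clearly curved, use the day 17 versus day 3 contrast instead.

If you have CFU counts, multiply each strain's read fraction by total CFU per mL to approximate absolute survival. A long-lived strain holds steady or declines slowly, whereas a regrower rises. YPD growth differences largely cancel against day 3 if outgrowth generations were similar, but older samples often need more doublings, so check whether your score tracks growth rate and regress that out if it does.

Retest in three independent cultures each, alongside wild type and an autophagy mutant. Remake the deletions that pass, because collection strains often carry secondary mutations.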